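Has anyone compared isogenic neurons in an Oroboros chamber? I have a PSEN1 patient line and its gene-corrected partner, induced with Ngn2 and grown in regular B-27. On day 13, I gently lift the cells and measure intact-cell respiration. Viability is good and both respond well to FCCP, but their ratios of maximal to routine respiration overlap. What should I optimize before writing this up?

The usual first move is to refine the FCCP titration or load more cells. Both can improve a trace, but neither undoes the preceding week in culture. Antioxidants in regular B-27 probably cushion the mutant's stress, so its reserve can look intact on any instrument, even beside an isogenic control.

Grow both lines in 2% B-27 minus antioxidants from day 5, changing the medium at three-day intervals, and designate that your primary comparison. Run separate cultures on days 12 and 20. An early overlap settles little with Ngn2 alone, since the deficit may take until day 20. Neurons also given miR-9/9* and miR-124 can show it by day 12.

Record routine respiration, add oligomycin, titrate FCCP to the peak for your chamber, and finish with rotenone and antimycin A. Compare (peak − residual) / (routine − residual), checking that survival and maturation match.

Experience elsewhere is mixed, so confirm the dependence yourself using matched cultures in regular B-27. Write up any deficit as a vulnerability that appears when antioxidant support is reduced.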